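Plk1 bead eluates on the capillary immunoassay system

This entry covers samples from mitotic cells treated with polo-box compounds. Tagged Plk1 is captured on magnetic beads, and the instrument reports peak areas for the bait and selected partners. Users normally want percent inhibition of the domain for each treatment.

A quick BubR1 ratio can overstate inhibition. Cdk1-primed partners may fall by a third to over half without competition, despite nocodazole and okadaic acid, probably through reduced Cdk1 activity.

1. Resolve and integrate phosphorylated PBIP1/CENP-U, because Plk1 primes it itself.
2. Divide by bait area to correct for capture, then report 1 − (treated ratio / vehicle ratio).
3. Include validated compound-resistant bait, because losses there are indirect or off-target.
4. Confirm stable input phospho-PBIP1, since self-priming can also fail.
5. Check both partners on resistant bait yourself, because other laboratories' findings conflict.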